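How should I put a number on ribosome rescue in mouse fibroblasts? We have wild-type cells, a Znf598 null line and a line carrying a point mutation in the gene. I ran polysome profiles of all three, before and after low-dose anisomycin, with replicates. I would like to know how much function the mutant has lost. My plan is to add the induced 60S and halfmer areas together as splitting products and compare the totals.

Drop the halfmers from that sum, and score polysomes and 80S alongside 60S. In human cells, anisomycin-induced halfmers survive ZNF598 deletion, so they could make a dead mutant look partly active. What deletion suppresses is polysome loss and the gain in both 60S and 80S.

Express each as a fraction of ribosomal absorbance, with Δ being treated minus untreated. Percentage loss is 100 × (Δwild type − Δmutant)/(Δwild type − Δnull). Average the measures that clearly separate your controls. The evidence comes from one human line, so confirm these directions in your null first.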